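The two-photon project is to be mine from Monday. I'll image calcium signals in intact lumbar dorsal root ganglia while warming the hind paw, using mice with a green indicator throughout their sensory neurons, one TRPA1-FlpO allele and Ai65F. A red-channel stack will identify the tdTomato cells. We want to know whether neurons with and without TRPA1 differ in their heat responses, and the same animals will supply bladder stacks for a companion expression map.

Normally I would call red neurons TRPA1-positive and the rest negative, but here that would put most TRPA1 responders in the negative group. This cross labels only a small fraction of the dorsal root ganglion neurons that respond to allyl isothiocyanate (AITC). Its nearly complete labeling in intact vagal ganglia doesn't transfer, and two-photon optics won't supply missing tdTomato. Perhaps the cells make too little Flp, though that is speculation.

The essential addition is an independent identity for each neuron. After the heat series, I'll apply 100 µM AITC to the intact ganglion and score every cell, red or otherwise. I'll calculate red responders divided by all red neurons, and red responders divided by all responders. Both must be high for color to define my groups. I expect the first to be around 80 to 90 percent and the second to be low.

I also need stacks of ganglia and bladder from Flp-free mice with the same reporter dosage, taken at the same laser power and gain, plus wild-type stacks for autofluorescence. Only signal lacking in the reporter-only animals gets attributed to the driver. Many bladder vessels are red from Ai65F alone, a repeatable sight that hasn't been put into figures. The comparison should separate these from Flp-dependent cells, though it can't expose real expression within them. Shared vessels stay off the map unless transcript probes support them, and vessels red only with Flp get followed up. I'll probe the other red and dark bladder cells as well.

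If many responders are unlabeled, a second reporter will test whether Ai65F is the limitation, bearing in mind that FLTG is sparse in these ganglia too. A homozygous driver comes next, but I can't count on a gain and would rerun the AITC check.

For the heat comparison, I'll group neurons by their AITC responses.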